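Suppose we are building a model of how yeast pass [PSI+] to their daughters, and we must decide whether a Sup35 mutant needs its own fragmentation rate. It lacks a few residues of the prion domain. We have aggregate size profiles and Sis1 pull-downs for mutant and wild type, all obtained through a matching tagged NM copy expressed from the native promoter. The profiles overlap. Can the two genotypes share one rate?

Most of you would fit both profiles, get similar values and merge the parameters. But you would be modelling cells that contain an extra, truncated protein. NM enters the aggregates, and it can wipe out a mutation's size effect even when it is single copy, natively expressed and identically mutated. Perhaps it attracts chaperones more readily and makes up for poor fragmentation, although that is unproven.

So begin by taking the fragment away. Compare untagged mutant and wild type at equal Sup35 levels by semi-denaturing agarose electrophoresis. Those are the profiles your model should explain.

You still want a handle for pull-downs. Use full-length Sup35, with the matching allele and a small epitope between M and C. Put both tagged strains beside both untagged strains on one gel. Does the difference point the same way, and is it about as large? Only then may you use the tag.

Next, find the soluble share, s. Divide the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C by the signal after 100°C. Binding is co-captured Sis1 divided by the product of captured Sup35 and (1 − s).

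If the size gap is narrow or invisible, get independent evidence. Give tracer-free cells 3 mM guanidine hydrochloride for roughly 12 hours, stop before they are cured, wash, and count heritable seeds through recovery. With conversion unchanged, a slower rebound, bigger aggregates and extra soluble protein argue for a lower fragmentation rate. Counting seeds only at steady state can miss that, whereas weakening Hsp104 genetically can amplify it.

You may end up with one rate after all. We know of masking for a single deletion in strong [PSI+] in one background, and small changes in repeat number seem to escape it. Until you have fragment-free data, though, say only that no difference was detectable with NM present.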